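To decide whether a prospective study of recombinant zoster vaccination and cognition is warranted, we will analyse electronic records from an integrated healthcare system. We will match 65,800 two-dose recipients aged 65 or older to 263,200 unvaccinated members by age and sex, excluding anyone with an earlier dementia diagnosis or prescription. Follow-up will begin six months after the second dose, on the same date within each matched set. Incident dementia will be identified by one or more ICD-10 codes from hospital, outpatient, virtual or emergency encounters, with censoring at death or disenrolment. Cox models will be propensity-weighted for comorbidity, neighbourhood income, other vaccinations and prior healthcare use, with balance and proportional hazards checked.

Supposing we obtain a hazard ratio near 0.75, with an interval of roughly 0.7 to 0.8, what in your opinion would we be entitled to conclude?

The outcome requires only one dementia code, so some cases will be tentative diagnoses or coding errors. Could those produce a hazard ratio of 0.75? False cases arising at similar rates in both groups would pull the ratio towards 1. To create an apparent benefit, they would have to be concentrated among the unvaccinated. As a rough illustration, if a fifth of unvaccinated cases were false, eliminating every false case among recipients would still only bring the ratio to 0.8. Both groups share a coding system, prior healthcare use is weighted, and vaccine recipients tend to attend more, giving them more opportunities for a stray code. The definition is adequate for this purpose.

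With satisfactory balance and proportional hazards, you could conclude that two-dose vaccination is associated with about a 25% lower hazard of diagnosed dementia, with the data compatible with reductions of roughly 20 to 30%. The shared start date avoids crediting recipients with immortal time, and the six-month delay reduces the influence of dementia that was about to be diagnosed.

As with any such cohort, this falls short of showing prevention. People who complete two doses may be healthier or cognitively sharper in ways that records miss, and the interval does not include that uncertainty. Resolving it is the job of the prospective study, ideally randomised, which this result would give you good grounds to pursue.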